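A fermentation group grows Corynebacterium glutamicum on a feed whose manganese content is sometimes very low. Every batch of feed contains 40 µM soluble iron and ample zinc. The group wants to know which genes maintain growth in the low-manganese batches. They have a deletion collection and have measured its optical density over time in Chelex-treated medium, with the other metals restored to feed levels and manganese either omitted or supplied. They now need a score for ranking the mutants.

The usual approach omits only manganese, and its flaw is that restored iron, even at 1 µM, can rescue a sensitive mutant. When the question concerns manganese scarcity in general, one therefore omits iron and zinc too and adds each back. Whether that matters here follows from what the readings represent.

Write a blank-corrected reading before the plateau as OD = W(m, f) × R(m, f). Here W is wild-type growth at manganese level m and iron level f, and R is the mutant's relative performance. Dividing by the wild-type reading leaves R.

The effect of manganese on that performance is then D(f) = R(supplied, f) − R(omitted, f).

A false negative arises when D is near zero at the assay's iron level but positive at the level of interest. This feed always contains 40 µM iron, and the assay matches it, so those levels are identical. A mutant rescued by that iron would also be rescued in the feed.

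Use the existing data. Rank by D, keeping mutants with R below one without manganese and nearer one with it.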